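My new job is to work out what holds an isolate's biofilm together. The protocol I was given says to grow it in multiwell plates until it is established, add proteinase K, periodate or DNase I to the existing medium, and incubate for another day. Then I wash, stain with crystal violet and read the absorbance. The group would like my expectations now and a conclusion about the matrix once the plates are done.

Most people would predict three decreases and rank the polymers by percentage removed. But absorbance is roughly retained biomass multiplied by dye uptake per unit biomass. Protease and periodate can raise it, possibly because the layer loosens without coming off. DNase could give the only decrease. Even in a two-day-old lactic acid bacterial biofilm in salty spent medium, DNA may be the scaffold and the enzyme may work. The evidence is narrow, and many biofilms do disperse with protease or periodate, so I need this strain's own pattern.

First, I'll extract matrix from density-matched biofilm and planktonic cells with cation exchange resin, and compare fluorescence near 280 nm excitation and 370 nm emission. Similar intensities would hint at ordinary surface protein, so I would allow for flat or higher staining after protease and look harder at DNA.

Second, I'll run a time course and stain some wells when treatment starts. If biomass is still accumulating, I am testing development as well as removal.

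Third, each reagent needs cell-free blanks and a control containing its complete buffer. I must check the stocks for SDS, which can bind crystal violet.

Fourth, I'll photograph the wells before dissolving the dye, since wider coverage could reveal rearrangement.

Fifth, I'll calculate R = (treated absorbance − its blank) / (buffer control absorbance − its blank) and test in both directions. A value below one supports a role in retaining or building biomass. A value near one tells me little until I confirm that the reagent works in this medium. A value above one proves neither growth nor absence of the target.

Last, I'll check any increase against attached cell counts or confocal biovolume. Equal or lower biomass would point to altered dye binding, while higher biomass would suggest growth or better retention during washing.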